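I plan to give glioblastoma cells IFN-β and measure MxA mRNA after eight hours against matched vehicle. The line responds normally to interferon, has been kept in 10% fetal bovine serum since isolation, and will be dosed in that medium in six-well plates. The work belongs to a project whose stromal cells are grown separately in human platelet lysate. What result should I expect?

With a biological supplement in both groups, it is fair to ask whether the control is already treated, which would shrink the difference. That happens with human UDP-glucose dehydrogenase made in bacteria, which arrives carrying a lookalike of its own inhibitor. Platelet lysate can do something comparable to glioblastoma cells, activating IRF3, IFN-β and MxA in vehicle wells, with signalling persisting even at 2.5%.

For that to happen, though, the cells must meet the lysate, and yours never have. They are already in the serum to which lysate-grown cells should be moved. Expect a clear rise in MxA, although its size depends on the line and dose. Seed at equal density, dose in your usual medium, and calculate fold change against the matched vehicle as planned.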